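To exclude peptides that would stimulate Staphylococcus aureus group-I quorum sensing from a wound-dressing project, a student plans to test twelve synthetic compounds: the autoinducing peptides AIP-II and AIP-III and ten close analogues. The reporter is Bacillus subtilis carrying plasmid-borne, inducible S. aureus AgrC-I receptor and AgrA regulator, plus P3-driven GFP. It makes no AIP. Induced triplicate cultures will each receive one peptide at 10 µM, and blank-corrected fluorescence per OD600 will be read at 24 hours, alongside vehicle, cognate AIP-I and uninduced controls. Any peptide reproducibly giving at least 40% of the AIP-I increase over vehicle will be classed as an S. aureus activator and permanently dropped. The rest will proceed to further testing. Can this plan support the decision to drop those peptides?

I need a positive in this reporter to mean activation in S. aureus, because dropping a peptide is permanent. The strain makes no AIP, so endogenous signal won't confuse things. Vehicle and uninduced cultures cover background expression, AIP-I shows that the circuit works, and triplicates with a 40% threshold should keep noise from condemning a compound. I can reasonably expect a strong signal to reflect the introduced pathway.

But does that pathway interpret a ligand as it would in its native host? AgrC-I is a membrane kinase whose output depends on how a bound peptide shifts its balance of active and inactive conformations. Here it sits in a different membrane, with receptor and AgrA levels set by an inducible plasmid. The membrane could alter that balance, and abundant signalling proteins could amplify slight activity into a large response. A 10 µM dose is far above the nanomolar range in which native AIPs act, and 24 hours allows GFP to accumulate. If the AIP-I response hits a ceiling, a much weaker stimulus could reach 40% of it.

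That matters particularly for this panel. AIP-II and AIP-III bind AgrC-I and inhibit group-I quorum sensing in S. aureus, so their close analogues are likely to occupy the receptor too. Whether occupancy turns it on or off is exactly the property that might not transfer. I could therefore lose inhibitors, potentially the most useful compounds for a dressing.

Would the controls warn me? AIP-I should activate in either host, and a misleading response through AgrC-I would vanish in uninduced cultures just as a true one would. Replicates would simply reproduce it. If AIP-II or AIP-III scored positive, I would know the reporter was misclassifying, but their staying negative wouldn't validate a positive from an analogue with slight partial agonism. Lowering the dose wouldn't remove the host difference either.

I don't know that misclassification will occur, but nothing here excludes it, and only the retained peptides get another test. The plan therefore cannot justify permanent exclusion. I would keep the Bacillus screen as a provisional flag, then test flagged peptides in a group-I S. aureus P3 reporter with native agrC and agrA, against vehicle and AIP-I, reading before autoinduction saturates. I would drop only those that stimulate agr there.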